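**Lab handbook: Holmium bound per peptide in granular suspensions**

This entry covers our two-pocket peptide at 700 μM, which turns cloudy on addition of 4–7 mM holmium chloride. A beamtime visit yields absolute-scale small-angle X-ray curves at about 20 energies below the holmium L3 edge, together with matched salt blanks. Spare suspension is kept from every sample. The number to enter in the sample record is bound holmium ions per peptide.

A quick homogeneous-sphere fit can overstate binding roughly tenfold, because it assigns all holmium in a granule to peptide. Granules may accumulate salt that the blank cannot remove, and adding charge-balancing chloride to the formula still counts that metal as bound.

1. **Separate the signals.** At each q, solve I = I_S + 2f′I_C + (f′² + f″²)I_R using holmium's anomalous corrections. Require I_R ≥ I_C²/I_S, since a violation indicates an unreliable separation.

2. **Give salt its own phase.** This step matters most, as it lets metal be present without being bound. Use lognormal spheres containing peptide·Hoₓ (mass density d₁, volume fraction φ₁), peptide-free HoCl₃ (d₂, φ₂) and water filling the remainder.

3. **Convert composition to contrast.** Calculate nᵢ = φᵢdᵢN_A/Mᵢ per Å³, where Mᵢ is formula mass. With Zᵢ electrons per formula, Δρ = n₁Z₁ + n₂Z₂ − 0.334(φ₁ + φ₂). Both solutes supply metal, so n_Ho = xn₁ + n₂.

4. **Fit the curves together, because they share parameters.** Use I_S = Δρ²P, I_C = Δρ·n_Ho·P and I_R = n_Ho²P. In P = rₑ²N⟨V²F²⟩, rₑ is the classical electron radius, N the particle concentration, V the sphere volume and F its normalized amplitude. Vary x, N, both densities, both fractions, mean radius and width.

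5. **Record x.** The ratio n_Ho/n₁ would put the salt back in.

6. **Map chi-squared against x, refitting everything else.** Scattering cannot uniquely divide metal between intermixed phases, so impose plausible densities and fractions and note how those bounds affect x.

7. **Check the metal budget.** Aggregated peptide concentration times x cannot exceed the holmium added. Slightly more than two is reasonable, because spare carboxylates also bind.

8. **Pellet, wash and redisperse the spare sample.** Measure holmium by ICP-OES and peptide by ultraviolet absorbance, and prefer that ratio when x is poorly constrained. This check matters because the salt phase is inferred and the model has had little testing.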